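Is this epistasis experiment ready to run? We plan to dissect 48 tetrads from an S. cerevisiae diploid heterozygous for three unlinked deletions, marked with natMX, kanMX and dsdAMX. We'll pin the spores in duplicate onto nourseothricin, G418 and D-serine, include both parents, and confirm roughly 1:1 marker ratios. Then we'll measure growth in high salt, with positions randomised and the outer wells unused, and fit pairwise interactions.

**Best answer:** Edge effects would be most people's first concern, but your layout handles them.

Look instead at how individuals get assigned to groups. You infer each assignment from a proxy, and verify it only by repetition, reference samples and totals. A systematic mistake survives all of those, because it repeats faithfully, may spare the references, and can be cancelled in the totals by its opposite. The groups then contain each other's members and look more alike than they are.

For you, that means duplicate pins, parents and ratios could all pass while the interactions shrink. Random, symmetric miscalls at rate e multiply a balanced locus's effects by about 1 − 2e, so 10% errors cost you a fifth. Miscalls that depend on fitness could even create an interaction.

So add one step first. D-serine scoring of dsdAMX can be much less accurate than antibiotic scoring, although the evidence is limited and the reason is unknown. Type that locus by colony PCR in every segregant, resistant or not, from the stock you'll grow in salt. Use one flanking primer with one inside the cassette and one inside the native gene, so that the alleles give different sizes, and include both parents and a no-template control. Repeat blanks, and restreak and check ploidy if both bands appear. Spot-check the antibiotic loci in about 30 strains, retest disagreements from single colonies, and fit your model to the resolved calls.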